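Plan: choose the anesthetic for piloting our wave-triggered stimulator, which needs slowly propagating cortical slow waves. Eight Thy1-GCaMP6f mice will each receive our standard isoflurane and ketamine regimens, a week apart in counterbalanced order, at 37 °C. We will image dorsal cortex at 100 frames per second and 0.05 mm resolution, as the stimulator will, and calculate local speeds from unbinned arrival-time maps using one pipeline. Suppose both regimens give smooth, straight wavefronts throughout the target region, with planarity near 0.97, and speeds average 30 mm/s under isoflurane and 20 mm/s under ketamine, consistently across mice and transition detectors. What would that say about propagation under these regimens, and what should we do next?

My speeds would come through an indicator and a camera, so I want to know what each adds. GCaMP6f delays and blurs onset, but a uniform delay drops out of a spatial gradient. Different onset shapes could fool a particular threshold, though agreement across transition detectors makes that an unlikely explanation.

The camera gives me more pause. Neighboring pixels would be reached about 1.7 ms apart at 30 mm/s and 2.5 ms apart at 20 mm/s, well within a 10 ms frame. Timing noise in unbinned maps could therefore distort local speeds. But that noise would also scatter local directions. Taking planarity as their alignment, 0.97 allows only about 14 degrees of scatter, which implies a speed bias of a few percent, far short of a 50% difference. The fronts also advance six and four pixels per frame, which is readily resolved, and their straightness argues against collisions inflating either average.

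The anesthetics do other things too. Isoflurane dilates vessels, and hemoglobin absorbs the green fluorescence, but vascular responses are too slow to plausibly create this difference in onset timing. Both regimens can cool a mouse, which holding 37 °C addresses, while counterbalancing and a week's recovery handle order and carryover. Carrier gas, breathing changes and any accompanying sedative could alter real propagation. That limits what I can say about receptors, but I am choosing between whole regimens, and those effects will come along into the stimulator experiments.

I would conclude, with good confidence, that both regimens support orderly traveling waves and that these propagate about a third more slowly under our ketamine regimen, taking 50 ms per millimeter against 33 ms. I would choose ketamine and start piloting the stimulator with the same imaging and pipeline.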